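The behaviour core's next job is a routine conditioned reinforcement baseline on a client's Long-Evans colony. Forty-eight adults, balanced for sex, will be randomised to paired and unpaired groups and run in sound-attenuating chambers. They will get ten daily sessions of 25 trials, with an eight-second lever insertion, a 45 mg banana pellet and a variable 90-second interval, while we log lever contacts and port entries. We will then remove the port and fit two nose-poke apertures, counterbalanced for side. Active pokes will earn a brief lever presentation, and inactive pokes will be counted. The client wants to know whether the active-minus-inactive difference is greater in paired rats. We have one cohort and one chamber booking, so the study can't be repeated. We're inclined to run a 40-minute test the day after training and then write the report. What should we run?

With 24 rats per group, we have about 80% power for a difference of 0.8 standard deviations in the active-minus-inactive score. That is a reasonable size to expect from a lever cue after 250 pairings, although sex differences would be poorly resolved. Our main uncertainty is the colony's mix of sign-trackers and goal-trackers, because rats that approach the port tend to work less for the lever. A colony rich in goal-trackers could shrink the effect, but that would be part of the baseline the client wants, and our contact and entry logs will show it.

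Satiety is unlikely to interfere, since 25 pellets come to just over a gram, against a daily intake of around twenty. The lever is out for only 200 seconds of a roughly 40-minute session, making it highly informative for paired rats and leaving ample room to separate lever and food for unpaired ones. A moving lever may be mildly rewarding in itself, but both groups will have seen it equally often, so the comparison accounts for that. Inactive pokes capture general activity, and counterbalancing handles side preference.

We might worry that rats won't discover the new response in one session, but two fresh holes in a small chamber should be explored within minutes, and removing the port takes away the main competing behaviour. The cue will lose value without food, so responding will probably fade late in the test. Forty minutes should capture most of it, while a longer test would mostly add extinction. Pretraining the poke with pellets would compromise the question by giving the response its own food history.

We'll run the study as proposed, with the 40-minute test the day after the tenth session, and report the paired versus unpaired difference in active-minus-inactive pokes with its confidence interval.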